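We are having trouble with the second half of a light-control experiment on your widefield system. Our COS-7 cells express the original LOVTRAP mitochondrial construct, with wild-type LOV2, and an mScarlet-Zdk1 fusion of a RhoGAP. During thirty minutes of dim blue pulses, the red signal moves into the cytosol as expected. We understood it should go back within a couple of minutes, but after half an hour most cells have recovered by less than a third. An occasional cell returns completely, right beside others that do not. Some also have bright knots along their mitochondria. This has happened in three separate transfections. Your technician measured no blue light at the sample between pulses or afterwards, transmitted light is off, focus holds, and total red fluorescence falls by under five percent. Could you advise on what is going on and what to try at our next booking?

The likeliest cause is the original TOM20-LOV2 anchor, which tends to aggregate and can recapture poorly despite normal release. LOV2 itself resets within minutes, but recapture also needs accessible anchors and mobile cargo. Your checks exclude stray light, drift and mScarlet bleaching, and the knots suggest aggregates or clumped mitochondria. Overexpression may contribute. I would try the following, in order.

1. In your existing movies, compare recovery with starting brightness. Knots present before illumination implicate the constructs or their expression, while those appearing later suggest an effect of release or light.

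2. Compare your anchor with one carrying moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image moxBFP last, since its excitation activates LOV2.

3. Bring cells transfected with three- and tenfold less DNA, keeping the anchor in about threefold excess. Choose dim cells with tubular mitochondria.

4. Give fresh fields 1, 5 or 30 minutes of pulses, then at least 30 minutes of darkness. Failure after one minute points to expression or construct problems, whereas progressive failure suggests trapping or damage.

5. Run mScarlet-Zdk1 without the GAP alongside. If it recovers, test a catalytically dead GAP to separate Rho inhibition from binding elsewhere. If it also fails, halve the blue dose to test for LOV2 photodamage.

6. Add MitoTracker Deep Red at the end. Knots bright in both channels suggest clumped mitochondria, while mScarlet-only knots suggest aggregates.

Even with the modified anchor, perhaps only half the cells will recover, so record at least twice as many as you need. Assess downstream reversal only in those that recapture, and report exclusions.

If the control still fails at low expression and light, try another mitochondrial anchor, keeping the LOV2 C terminus free for Zdk1 binding. If only the GAP fusion fails, use its isolated catalytic domain or shorter releases.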